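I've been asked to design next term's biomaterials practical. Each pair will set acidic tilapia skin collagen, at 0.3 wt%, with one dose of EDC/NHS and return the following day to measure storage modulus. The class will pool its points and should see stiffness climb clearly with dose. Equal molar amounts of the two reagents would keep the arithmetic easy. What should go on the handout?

Easy arithmetic would cost me the graph. With NHS:EDC at 1, or even 0.5, the moduli cover less ground and don't track dose linearly. My own hunch is that plentiful NHS changes where the links form, but the handout only needs the instruction to divide the EDC concentration by ten.

I'll assign 22, 50 and 100 mM EDC with 2.2, 5 and 10 mM NHS, all final, aiming for about 150, 800 and 1,500 Pa. No pair gets 10 mM, which makes a flimsy, unstable gel. A spare pair could show the plateau at 200 mM.

Students will stir ice-cold collagen into ice-cold EDC, NHS and NaCl in water, without neutralizing, and leave it overnight at 25 °C. Six 40-minute PBS washes take four hours, so I'll do those myself.

First I'll rehearse in triplicate with our lot, measuring at 37 °C after 24 hours and confirming that storage exceeds loss modulus. I'll draft the handout at 0.1 now and take its final doses from that rehearsal.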